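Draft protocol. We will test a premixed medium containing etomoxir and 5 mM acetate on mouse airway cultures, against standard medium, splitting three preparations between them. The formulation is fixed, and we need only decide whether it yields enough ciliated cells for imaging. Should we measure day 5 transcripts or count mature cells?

Comments. Variation between preparations is covered, because each receives both media. The mixture does resemble a rescue in which the supplement causes the defect it should cure. Acetate can itself block airway differentiation, possibly through feedback on fatty acid oxidation, making a real acetyl-CoA shortage seem absent.

That misleads only someone who infers a mechanism. You are accepting or rejecting a fixed recipe, and too few cilia disqualify it whichever ingredient is responsible. Laboratories' results vary, so check the yield directly by counting.

1. Grow the two groups as drafted.
2. Count ciliated cells at the intended imaging age.
3. Accept the medium if it supplies enough.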